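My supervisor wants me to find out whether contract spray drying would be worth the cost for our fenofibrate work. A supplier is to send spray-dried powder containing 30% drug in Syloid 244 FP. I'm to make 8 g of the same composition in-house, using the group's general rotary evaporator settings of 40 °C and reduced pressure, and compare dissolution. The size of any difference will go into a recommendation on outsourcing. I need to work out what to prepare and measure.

The recommendation will rest on a difference between two powders, so my in-house powder has to show what rotary evaporation can really do. Our general settings won't show that. They leave this formulation releasing about 25 percentage points less, across a two-hour curve, than it would after atmospheric boiling. A gap that large gives an f2 near 30 by itself. I could end up recommending a contract to gain something that I can get by warming the bath and opening the vent.

My comparator will therefore be a boiled batch.

1. I'll dissolve 2.4 g fenofibrate in 100 mL ethyl acetate and suspend 5.6 g Syloid in it.
2. I'll evaporate at atmospheric pressure, 77 °C and 50 rpm, until the flask shows no liquid. I should allow 30 minutes for this.
3. I'll connect the vacuum only at that point, and dry for another 30 minutes below 10 mbar.

Comparing thermograms won't answer the question, since two nearly amorphous powders can release very differently. I need three dissolution vessels per powder, each dosed with 150 mg of drug. The medium will be 900 mL of 0.1 M HCl with 0.01 M sodium dodecyl sulfate and 0.034 M NaCl, held at 37.5 °C and stirred by paddle. I'll sample at 5, 10, 15, 30, 60 and 120 minutes, as an early lead can shrink if the concentration falls later. My own batch should pass 80% within ten minutes.

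From the mean curves I'll get D, the mean of the squared differences in percent released, and then f2 = 50 log10[100/√(1 + D)]. I'll repeat dissolution and measure crystallinity after eight weeks in closed vials at 40 °C and 75% humidity.

I'll credit spray drying with a release advantage only where it is faster than the boiled batch with f2 below 50, and I'll base the cost argument on that comparison.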